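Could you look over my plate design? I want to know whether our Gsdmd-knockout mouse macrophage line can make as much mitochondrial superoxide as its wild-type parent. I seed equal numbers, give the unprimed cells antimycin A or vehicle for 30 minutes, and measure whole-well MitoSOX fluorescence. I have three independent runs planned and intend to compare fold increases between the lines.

Your design suits the question. These comparisons go wrong when inflammasome activation ruptures wild-type cells while knockouts persist. In that case you would add parallel wells with 5 mM glycine, which blocks rupture but spares gasdermin pores, and confirm equal lactate dehydrogenase release. Half an hour of antimycin A in unprimed cells does not trigger pyroptosis, so glycine has nothing to prevent. Subtract blanks, divide each treated value by its own line's vehicle value, and compare the lines with each independent run as one replicate.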